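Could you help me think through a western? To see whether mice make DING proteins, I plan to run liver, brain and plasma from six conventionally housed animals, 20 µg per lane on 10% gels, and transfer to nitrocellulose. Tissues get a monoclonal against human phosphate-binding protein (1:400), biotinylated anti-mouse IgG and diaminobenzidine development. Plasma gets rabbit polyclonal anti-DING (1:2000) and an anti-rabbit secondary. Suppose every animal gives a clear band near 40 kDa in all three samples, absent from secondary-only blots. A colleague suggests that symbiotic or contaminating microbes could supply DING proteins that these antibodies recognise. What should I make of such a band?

Your colleague's idea has a real basis, since Pseudomonas and its relatives make DING proteins of about 40 kDa that these antibodies could recognise. The question is whether enough could reach your lanes. A clear diaminobenzidine band needs roughly a nanogram of antigen. If DING made up a generous 1% of bacterial protein, that would take around a million bacteria per lane, or billions per gram of tissue. Healthy liver, brain and plasma carry nothing close to that, nor would clean dissection and fresh buffers add it. Losses during extraction and transfer only raise the requirement.

Secreted protein could travel from the gut without the bacteria, but it would have to survive proteases, cross the epithelium intact and escape hepatic clearance. Your plasma lane holds only about 0.3 µL, so it would need to circulate at roughly micrograms per millilitre in every animal, far above plausible trace uptake. Residual blood could carry some antigen into the tissue lanes, but that still requires an abundant circulating protein.

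At detection, anti-mouse IgG can bind the animals' own immunoglobulin, and avidin reagents can bind endogenous biotinylated enzymes. Those run mainly near 25 and 50 kDa, and at about 75 kDa and above, respectively. Your clean secondary-only blots exclude them at 40 kDa, provided they received the full development chemistry. Plasma also gives the same size with a different primary and secondary.

I would read the band as good evidence of a DING-immunoreactive protein in all three samples, most likely made by the mice. Microbial supply is quantitatively unlikely, and you needn't obtain germ-free animals before running this. Antibodies don't establish a sequence or an encoding gene, so call it DING-like, and use immunoprecipitation and mass spectrometry if you want to name the protein.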